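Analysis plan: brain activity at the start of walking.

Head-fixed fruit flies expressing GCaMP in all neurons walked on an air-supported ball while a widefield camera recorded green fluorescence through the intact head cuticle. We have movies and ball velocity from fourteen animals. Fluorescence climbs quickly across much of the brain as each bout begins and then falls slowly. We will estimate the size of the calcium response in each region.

A hasty report that blamed this rise on blood vessels would throw away a usable result. That concern belongs to mice imaged through cleared skull, where changing absorption by blood can make even GFP brighten quickly and then fade as running starts. There, a 405 nm reference may miss the effect, glass mainly removes the fast part, and matched GFP animals are needed.

These animals are flies. Their brains have no blood vessels, and their hemolymph carries no red cells, so that source of changing absorption is absent. We will use the standard analysis without a hemodynamic correction.

1. We will register the frames and discard bouts with visible shifts in focus.
2. We will identify onsets from ball velocity, requiring a preceding period of rest.
3. We will calculate ΔF/F = (F − F0)/F0 for each region, with F0 taken from that rest.
4. We will average bouts within each fly and calculate confidence intervals across flies.

The resulting increases will be reported as calcium responses associated with walking.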